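Editing out a start codon is meant to provide cells with none of a protein, often as a blank for staining. Some protein can persist, probably because translation starts further along. Subtracting that blank then removes real signal from every sample. Any negative control made by incomplete disabling carries this risk.

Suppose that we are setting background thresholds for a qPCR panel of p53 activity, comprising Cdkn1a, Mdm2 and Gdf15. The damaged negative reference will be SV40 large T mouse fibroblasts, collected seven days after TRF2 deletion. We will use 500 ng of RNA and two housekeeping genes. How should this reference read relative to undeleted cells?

The reference is defined by a block whose completeness is unmeasured. Leftover activity raises a baseline, especially when strongly stimulated.

| Part | Edited cells | Fibroblasts |
|---|---|---|
| Disabling step | Lost start codon | Large T |
| Remainder | Some protein | Probably some active p53 |
| What reveals it | Sensitive antibody | Persistent damage |
| Error | Blank too bright | Threshold too high |

With that threshold, real p53 responses in other samples could be scored as negative.

Expect this reference to read above undeleted cells, clearly for Cdkn1a and by a less predictable amount for Mdm2. Large T fibroblasts are not p53-null: sustained uncapping still induces p53 targets and ends their proliferation. Measure all three transcripts with and without deletion before calling the pathway inactive, and set the thresholds using verified Trp53-null fibroblasts given the same damage.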